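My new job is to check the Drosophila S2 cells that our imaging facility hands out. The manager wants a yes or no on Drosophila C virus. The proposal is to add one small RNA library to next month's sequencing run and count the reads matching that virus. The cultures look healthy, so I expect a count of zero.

What would zero entitle me to say? In mosquito Mos55 cells, a stock can have densovirus by RT-PCR and no detectable small RNAs from it, although another stock makes plenty. I can't assume that flies and an RNA virus behave alike, but it is reason enough to check before I reassure anyone. Plentiful microRNAs would tell me only that I had made a decent library.

I need to test the very culture we distribute. I'll keep back some total RNA, treat it with DNase, make random-primed cDNA, and amplify two separate parts of the viral genome plus a fly ribosomal protein transcript. I also need known positive RNA, a tube without template and a tube without reverse transcriptase. Both viral products should tell the same story.

If the library comes back empty first, my interim note will read "undetermined; no viral small RNAs detected." The manager's answer will come from the RT-PCR: I'll report a confirmed positive as infected, and save "virus not detected" for a properly controlled negative.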